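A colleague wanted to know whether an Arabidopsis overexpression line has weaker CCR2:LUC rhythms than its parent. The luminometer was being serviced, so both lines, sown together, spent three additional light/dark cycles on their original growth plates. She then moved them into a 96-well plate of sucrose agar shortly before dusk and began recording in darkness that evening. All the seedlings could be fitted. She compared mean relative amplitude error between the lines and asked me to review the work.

Her comparison is sound. A postponement becomes a concern when seedlings spend the added light/dark cycles inside the assay wells, which can increase damping, delay peaks and leave more traces unfitted in darkness. Hers waited on their growth plates and entered the wells on the day recording began. The lines were also the same age, and no failed fits were dropped from either average. She should report the means and their uncertainty as planned, state the seedlings' age, and read higher relative amplitude error as weaker rhythmicity.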